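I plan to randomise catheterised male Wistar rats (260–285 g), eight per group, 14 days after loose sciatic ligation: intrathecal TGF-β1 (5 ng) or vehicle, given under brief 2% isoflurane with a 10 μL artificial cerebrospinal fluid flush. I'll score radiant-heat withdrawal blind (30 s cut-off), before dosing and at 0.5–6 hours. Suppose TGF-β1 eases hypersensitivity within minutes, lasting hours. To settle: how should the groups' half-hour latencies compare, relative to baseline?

At half an hour, the TGF-β1 group should have clearly longer withdrawal latencies in the ligated paw than the vehicle group. Treated rats should rise above their pre-dose baseline, towards the values expected of an uninjured paw, while vehicle rats should stay close to their short pre-dose latencies.

By day 14, loose ligation has established heat hypersensitivity, so both randomised groups should start with similarly shortened latencies. Relief that begins within minutes and lasts hours will already be present at the first reading. Reversing hypersensitivity should bring latency towards normal, which with a typical lamp setting is well below the 30 s cut-off.

Could the dosing procedure itself lengthen latency? Residual anaesthesia would have to persist for 30 minutes, whereas rats recover from brief 2% isoflurane within roughly five to ten. A 10 μL flush of artificial cerebrospinal fluid is a routine volume for rats of this size and has no analgesic action. Both groups also receive the same anaesthetic, handling and flush, and scoring is blind, so any small residual shift would appear in both and could not produce a difference between them.

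The comparison to make is each rat's change from its pre-dose latency, TGF-β1 against vehicle, within a group-by-time repeated-measures analysis. Expect a positive change with TGF-β1 and little or none with vehicle at 0.5 hours, with the gap persisting over the following readings and narrowing as the effect wears off.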